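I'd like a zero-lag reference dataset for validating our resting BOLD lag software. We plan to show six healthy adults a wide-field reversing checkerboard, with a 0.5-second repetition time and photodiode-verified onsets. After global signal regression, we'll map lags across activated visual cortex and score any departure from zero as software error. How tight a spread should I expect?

Display jitter would be most people's concern, but your photodiode takes care of that. I'm more interested in the assumption that a simultaneous input guarantees a simultaneous output. When each location converts the input into a signal at its own pace, the outputs come staggered, and look like a wave although nothing has traveled.

In your case, visual neural latencies differ by under 0.1 seconds, but the vascular responses that make BOLD can differ by seconds. You may well see an orderly spread of a second or more, with primary cortex early and watershed territory late, possibly because its small vessels are sparser. Correct software would fail your test, and tuning it toward zero would make it blind to real differences.

The same thing most likely explains much of resting cortical lag: local hemodynamic response timing matters more than the arrival of a blood-borne signal. The delays also turn up within individual network signals, so global regression cannot be relied on to give you a flat reference.

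The direct evidence is limited and other labs' results are mixed, so check in your own volunteers. Run the checkerboard for 6 seconds on and 24 off, skip the regression, and map lags against the activated region's mean. Add a resting run referenced to the gray matter mean, center both maps, and correlate their shared voxels. Agreement would suggest that the spread is physiological. For scoring the software, use synthetic time series with delays that you set yourself.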